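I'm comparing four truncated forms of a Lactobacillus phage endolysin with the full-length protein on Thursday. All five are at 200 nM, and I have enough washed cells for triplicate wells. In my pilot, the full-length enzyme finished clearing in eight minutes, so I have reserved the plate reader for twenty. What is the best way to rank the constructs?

Extend that reservation to three hours at least. A compromised construct may sit unchanged past the first hour and then lyse fast, so timing the assay by the full-length protein could make it look dead. Include wells without enzyme, correct for their drift, and wait for each curve to bottom out. Fit OD = low + drop/[1 + exp((t − t0)/τ)], where t0 is the halfway time and τ the width. Rank once by lag, t0 − 2τ, and again by maximal rate, drop/(4τ). Delays vary among endolysins, so trim later bookings only after watching the slowest construct finish.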